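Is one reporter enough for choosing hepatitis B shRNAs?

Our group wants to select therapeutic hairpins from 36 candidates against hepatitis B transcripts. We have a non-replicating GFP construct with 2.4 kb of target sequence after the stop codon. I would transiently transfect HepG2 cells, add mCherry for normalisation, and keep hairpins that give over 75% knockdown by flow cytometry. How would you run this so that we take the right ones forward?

Best answer: First find out whether your long insert makes the hairpins look weak. In transient HEK293 assays, most shRNAs against HIV-1 Gag, Pol and Env give less knockdown on 1.5–3 kb inserts than on fragments around 500 bp. The penalty averages about 15 percentage points, so many good hairpins slip below 75%. Correcting to a red reporter leaves that penalty in place. For hepatitis B in HepG2 cells this remains an open question, and one extra clone lets you test it.

1. Run an initial pass on your existing reporter, discarding nothing. Pick three to five middling hairpins with neighbouring sites, ideally far from GFP. Hairpins already near complete knockdown have little room to improve.

2. Clone a single 500 bp fragment covering those sites immediately after the GFP stop codon.

3. Compare the long and short reporters side by side in three transfections. Include empty vector and a non-targeting hairpin for each reporter, with mCherry in every well.

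4. Read the cells at 48 hours. Divide green by red, divide that ratio by the matching empty-vector ratio, and subtract from one to get fractional knockdown.

5. If the short reporter improves knockdown by more than the variation between replicates, split the remaining target regions into 425–650 bp reporters. Retest every hairpin against its own fragment. Avoid simply adding 15 points to the old scores, because hairpins gain different amounts and some remain poor.

6. If there is no such improvement, keep the long reporter, but test weak or inconsistent hairpins on native transcripts before rejecting them.

7. Favour candidates above 75% whose red signal stays close to the control. Confirm them on native hepatitis B transcripts in an established cell model, since a reporter can misjudge individual hairpins.

Make the 500 bp clone now, and let that comparison decide which reporters you use for selection.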